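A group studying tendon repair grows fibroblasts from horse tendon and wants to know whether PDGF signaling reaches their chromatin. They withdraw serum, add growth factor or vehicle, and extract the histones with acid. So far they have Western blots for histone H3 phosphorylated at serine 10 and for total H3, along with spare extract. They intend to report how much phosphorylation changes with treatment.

The right measurement follows from what makes a band. Let U be the amount of H3 carrying S10ph alone, and D the amount also dimethylated at lysine 9, H3K9me2S10ph. Ignoring other forms, the signal is aU + bD, where a and b describe antibody binding.

For many H3S10ph antibodies, the neighboring methyl groups make b nearly zero, so changes in D are invisible. In starved human fibroblasts, D is roughly three times U and carries the detectable EGF response. Phosphatase and positive controls cannot reveal the problem, since U alone satisfies both. Nor can you deduce D from loss of H3K9me2, a pool hundreds of times larger. D therefore needs its own probe.

1. Spot 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph tail peptides on nitrocellulose, adding phosphorylated K9me3 and acetylated versions if available. Test both antibodies, and accept an H3K9me2S10ph antibody only if it binds just its target.
2. Starve cells for about 24 hours. Confirm matching cell cycle profiles, since mitosis also raises D.
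3. Collect a PDGF time course that includes 30 minutes, the peak for human fibroblasts given 750 pM EGF. Set replicate numbers from pilot variability.
4. Probe parallel blots for the dual mark, conventional S10ph and total H3, blocking with BSA and staying within each antibody's linear range.
5. Calculate R = mark signal / total H3, then fold change = R / mean vehicle R. Report the marks separately, because their binding factors differ.
6. Pretreat with 5 µM SB747651A for two hours. If the human pathway applies, this or MSK2 knockdown should prevent the rise, while MSK1 knockdown should not.

Findings differ among laboratories, and horse cells may raise U instead. Check both marks before declaring no change, and resolve any doubt by mass spectrometry. Bulk measurements can still miss changes at individual promoters.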